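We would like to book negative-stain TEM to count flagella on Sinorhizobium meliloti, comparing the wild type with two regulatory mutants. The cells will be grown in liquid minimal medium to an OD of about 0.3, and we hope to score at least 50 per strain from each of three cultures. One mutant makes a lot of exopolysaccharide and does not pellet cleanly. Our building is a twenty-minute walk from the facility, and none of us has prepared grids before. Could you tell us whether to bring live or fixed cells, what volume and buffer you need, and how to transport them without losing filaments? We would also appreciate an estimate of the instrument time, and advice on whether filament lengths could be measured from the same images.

Bring fixed cells, since S. meliloti flagella detach easily and fixation holds every sample at the same growth stage. Check motility by phase contrast first, then add EM-grade glutaraldehyde to 1% directly to 1 ml of culture in a fume hood. Invert once, leave for 30 minutes and refrigerate, ideally no longer than overnight. No special buffer is needed. Carry nearly full tubes upright, use wide-bore tips, and avoid vortexing or centrifuging any strain.

For grids, settle 5 µl on glow-discharged carbon film for five minutes, rinse on three water drops and stain with 1% uranyl acetate for 30 seconds. Rinsing removes phosphate, which precipitates the stain. Give the mucoid mutant extra rinses, and lengthen adsorption if cells are sparse. Make two grids per culture, with staff guiding your first ones.

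Allow roughly 10 to 15 instrument hours for 450 cells, preceded by a two-hour pilot with the wild type and mucoid mutant. Code the samples and score every isolated cell along a preset path, noting loose filaments as a sign of shearing.

Lengths can be traced in Fiji from the same calibrated images, provided the whole filament is visible. Take overlapping fields where necessary, since excluding filaments that leave the frame biases against long ones. Breakage makes these minimum lengths.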